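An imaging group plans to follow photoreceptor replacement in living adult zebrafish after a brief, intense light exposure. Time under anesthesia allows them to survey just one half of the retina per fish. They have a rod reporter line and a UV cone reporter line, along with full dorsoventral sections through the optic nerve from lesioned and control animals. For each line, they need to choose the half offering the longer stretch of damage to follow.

Choose separately for each line, using lesion extent on either side of the retinal arc's midpoint. The rule follows from the geometry.

A section turns the retinal cup into an arc of length L. Counting from the ventral margin, its halves meet at M = L/2. The light-damaged region crosses this arc between positions a and b. UV cone loss gives sharp endpoints, whereas graded rod loss needs a fixed cutoff, such as half the signal at corresponding control positions.

The ventral portion starts at a and stops at b or M, whichever comes first, giving max(0, min(b, M) − a). Likewise, the dorsal portion is max(0, b − max(a, M)). Express both as percentages of M and compare them within each fish.

Substituting the ventrally placed nerve for M would relabel everything between them as dorsal. Much of the narrow rod band can lie there, so the group could image the wrong half.

The two lines may need opposite halves. Patterns can vary with lamp and pigmentation, so use these sections to decide, checking that each choice survives shifting M by the tracing error.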